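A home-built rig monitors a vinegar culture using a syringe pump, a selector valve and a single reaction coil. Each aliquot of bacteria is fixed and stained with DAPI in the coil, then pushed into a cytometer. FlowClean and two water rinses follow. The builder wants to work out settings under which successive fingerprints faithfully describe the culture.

Dilute the FlowClean to 1% in ultrapure water and wash the whole sample path before both rinses. To see why, note that each aliquot inherits cells and, probably, cleaner.

If rinsing leaves a fraction r of cleaner at strength c, incubating cells meet r × c. Distortion therefore becomes likelier as c rises, and can occur at 10% or neat.

Inherited cells equal roughly k × the previous concentration, but stronger cleaner does not reliably lower k. Hence keep c low and expect k around 1–4%. Since rigs differ, confirm with water blanks and hand-stained controls.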